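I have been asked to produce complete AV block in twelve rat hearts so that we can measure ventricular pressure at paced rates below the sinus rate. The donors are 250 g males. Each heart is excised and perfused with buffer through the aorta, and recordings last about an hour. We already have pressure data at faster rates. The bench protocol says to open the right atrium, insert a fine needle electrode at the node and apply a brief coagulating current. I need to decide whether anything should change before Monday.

The needle gives me pause. When energized, it tends to stick to myocardium and tear it on the way out, so a rat meant to recover can bleed to death. For survival surgery I would rest a polished, blunt 0.8 mm tip on the surface between the aortic root fat pad and the aorta. Even there, laboratories have had mixed results, and anyone adopting it should check survival and lasting block in a pilot.

These hearts, however, are already out of the animal and running on buffer. There is no blood volume to lose, and the right atrium is deliberately open. Fatal hemorrhage cannot occur, and I only need an hour of block. I will use the needle as written.

I will record a baseline electrogram, make the lesion while keeping clear of the aortic root, and look for atrial activity independent of a slow ventricular rhythm. Then I will check that perfusion pressure is steady and run the pacing series. A final pause in pacing will show whether the block is still present.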